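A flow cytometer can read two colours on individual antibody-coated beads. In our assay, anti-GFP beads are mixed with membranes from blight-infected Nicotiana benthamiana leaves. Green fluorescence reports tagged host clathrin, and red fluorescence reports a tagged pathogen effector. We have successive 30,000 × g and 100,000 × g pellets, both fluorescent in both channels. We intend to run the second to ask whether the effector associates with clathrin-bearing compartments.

Green beads with little red would suggest no association, when the loaded compartments may simply be in the other tube.

To see why, write the effector in a pellet as T = A + U. Here A is associated with clathrin-bearing compartments, and U is everything else, potentially including pathogen vesicles. Crude fluorescence measures T. After background subtraction, washed beads report roughly R = eA, where e is capture efficiency. A large T therefore cannot guarantee a large R.

Now consider where A sediments. Plant vesicles retain some coat on reaching early endosomes, and larger compartments pellet sooner. Much of A is thus expected at 30,000 × g, making that pellet the primary sample.

Resuspend both pellets without detergent and incubate equal tissue equivalents with equal numbers of beads. Compare total red signal, R, and then R/G, where G is the captured green signal. The first measures yield, and the second allows for unequal bait recovery.

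This argument predicts no fold difference, and its experimental support is narrow, so let your paired readings confirm the choice. Neither quantity proves that cargo is enclosed.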